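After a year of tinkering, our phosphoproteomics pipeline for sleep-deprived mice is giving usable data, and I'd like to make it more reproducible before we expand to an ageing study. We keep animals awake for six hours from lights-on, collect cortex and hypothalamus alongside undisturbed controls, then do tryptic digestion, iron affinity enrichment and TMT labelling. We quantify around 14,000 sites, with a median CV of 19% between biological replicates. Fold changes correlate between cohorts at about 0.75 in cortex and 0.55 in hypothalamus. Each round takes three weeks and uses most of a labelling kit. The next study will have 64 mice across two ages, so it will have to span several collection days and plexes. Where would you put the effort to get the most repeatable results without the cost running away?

I'd put the effort into balanced batches and consistent tissue collection. A 19% biological CV is already good, so freeze the chemistry.

1. Balance every collection day and plex for age and treatment. With TMTpro 18-plex, that's four plexes per tissue, each holding four mice per group and two bridge channels from one master pool. Randomise channels.
2. Standardise the kill. Alternate groups within a tight ZT window, avoid anaesthesia, and freeze at a fixed, short interval, since phosphorylation shifts within seconds to minutes.
3. Tighten the hypothalamus dissection with a brain matrix and one dissector. Its lower correlation may also reflect smaller effects, so check agreement among strong responders.
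4. Check intake and weight at both ages first, against two time-matched baseline days. Deprived mice may overeat or lose weight despite chow, which could shift hypothalamic signalling, though this varies between labs. If they overeat, match intake. If weight falls, pilot an undisturbed group fasted to the same loss.
5. Save reagent by labelling about 100 µg of peptide with 100 to 200 µg of TMT in a small volume, then pooling before enrichment. Confirm over 98% labelling before quenching.
6. Keep about 5% of each pool for total proteome, because ageing changes protein abundance.
7. Include plex and day in the model, and test the age by deprivation interaction. Expect fewer sites with complete data across plexes.

Pilot any labelling changes on spare tissue, then run cortex first and bank the hypothalamus if money is tight. Label-free DIA is the better choice if kits are limiting and you have ample time on a fast instrument.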